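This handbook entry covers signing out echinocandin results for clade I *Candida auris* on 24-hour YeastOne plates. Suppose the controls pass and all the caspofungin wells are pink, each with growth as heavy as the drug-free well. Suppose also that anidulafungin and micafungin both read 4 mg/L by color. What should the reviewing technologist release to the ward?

1. Confirm the growth comparison. Falsely pink caspofungin rows occur in wild types whose growth visibly drops. Here it is undiminished, so there is no lower endpoint to record.
2. Check the companion drugs. An artifact is likely only when neither exceeds 0.25 mg/L. Both are far higher, supporting true resistance.
3. Keep caspofungin at greater than 8 mg/L, since growth and color agree. Naming a particular *FKS1* mutation would require sequencing.
4. Release all three MICs as read and notify the ward of echinocandin resistance, because it affects treatment.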